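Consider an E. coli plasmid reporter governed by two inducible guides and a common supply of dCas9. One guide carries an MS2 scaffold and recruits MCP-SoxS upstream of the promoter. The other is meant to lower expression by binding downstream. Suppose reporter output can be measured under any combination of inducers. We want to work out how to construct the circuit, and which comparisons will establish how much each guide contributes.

Most people would first repress with a plain sgRNA and attribute any drop to its binding. To see what that assumes, write activated output as

Y = A × R,

where A is the activation actually achieved and R is the fraction left by repression at the site. The assumption is that A stays fixed.

Delete the site, so that R = 1. Inducing a plain sgRNA still strongly lowers Y, so A depends on that guide. Competition for dCas9 is one unproven explanation. Now restore the site and leave the sgRNA uninduced. Output should match the siteless control, yet activation is very weak.

We therefore need a repressor that preserves activation until called upon. A guide with the activator's own MS2 scaffold does this, and its downstream position makes it repress despite recruiting SoxS.

Results differ between labs, so measure all four induction states in both circuits and form two ratios:

- Divide the control's doubly induced output by its activator-only output.
- Divide the full circuit's activator-only output by the control's.

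Build with matched scaffolds, and accept the circuit when both ratios are near one and repression is sufficient.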